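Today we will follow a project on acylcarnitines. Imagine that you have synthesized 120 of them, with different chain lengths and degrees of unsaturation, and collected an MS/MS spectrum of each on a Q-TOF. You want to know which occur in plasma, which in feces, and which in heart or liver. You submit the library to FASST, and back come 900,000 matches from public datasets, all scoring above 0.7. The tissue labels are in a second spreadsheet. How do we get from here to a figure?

You will be tempted to merge the spreadsheets and count. But ask what was scored. The search gains speed by comparing simplified spectra, which probably hides conflicting peaks. Acylcarnitines are dominated by a few shared fragments, and with such spectra your count could be roughly ten times too high. That size is not well established across libraries, so you must measure it. Admiring twenty mirror plots will not repair the remaining rows.

First, retrieve the original spectrum behind every hit, by universal spectrum identifier or local scan number. Anything you cannot retrieve stays out.

Second, and this is the step to remember, score every one again using unfiltered peaks. Pair them one-to-one, within about 0.02 Da at high resolution. With consistently scaled intensities a and b, the cosine is Σ(aᵢbᵢ)/√(Σa² × Σb²). Paired peaks go on top, and all peaks go underneath. That is how an unexplained peak pulls the score down.

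Third, require a raw cosine above 0.7 and, initially, three matched ions. Tune this on borderline mirror plots, and judge two-ion spectra by hand.

Fourth, write down what fraction survives for each query. One compound may keep most hits while another keeps almost none, so you cannot just divide everything by ten.

Fifth, run your library against established libraries with those thresholds, ignoring putative entries. Is each match the same compound, an equivalent ion, an isomer or another structure? Report the fraction of surviving hits whose query matches an isomer or another structure. Libraries hold only known molecules, so this gives minimum ambiguity, not a false discovery rate.

Sixth, merge the tissue labels and plot. Say whether you counted spectra or samples, compare before and after, and ask whether a tissue pattern is really an instrument pattern.

Finally, real compounds with messy spectra can fail, and survivors remain putative. Confirm important ones with standards under identical conditions, looking for retention times within 0.1 minutes and collision cross sections within 2%.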